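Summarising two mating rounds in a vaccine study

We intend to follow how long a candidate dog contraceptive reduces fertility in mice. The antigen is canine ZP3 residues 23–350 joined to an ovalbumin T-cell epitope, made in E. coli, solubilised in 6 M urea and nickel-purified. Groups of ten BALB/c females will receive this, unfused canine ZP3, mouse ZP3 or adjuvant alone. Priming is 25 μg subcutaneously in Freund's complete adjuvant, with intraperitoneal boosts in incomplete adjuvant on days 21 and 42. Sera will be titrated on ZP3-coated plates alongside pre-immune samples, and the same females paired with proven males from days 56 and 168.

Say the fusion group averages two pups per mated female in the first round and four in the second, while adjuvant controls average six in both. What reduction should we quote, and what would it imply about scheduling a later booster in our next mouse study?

ZP3 vaccines reduce fertility by raising antibodies that coat the zona pellucida and hinder sperm binding, sometimes with ovarian damage as well. The antibody effect weakens as titres fall. Bacterial, urea-solubilised dog ZP3 lacks the native sugars and folding, so one might wonder whether antibodies against it would miss the mouse egg coat and hide an effect. However, the two species share stretches of sequence that can serve as linear epitopes, and a failure of recognition would leave litters near control size. A fall from six pups to two means that the model is detecting an effect.

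Quote the rounds separately: **a 67% reduction in pups per mated female for pairing from day 56, and 33% for pairing from day 168**, each relative to concurrent adjuvant controls. Pooling them as 50% would conceal the time course you set out to measure. Include mated females that produced no litter, and give confidence intervals, since ten animals per group makes both estimates fairly rough.

Controls held at six pups, so the rebound points to waning contraception, with the effect roughly halving between two and eighteen weeks after the last boost. In the next study, schedule a booster before day 168. Around days 110 to 125 is a reasonable first choice, although two rounds cannot show exactly when the decline begins. Use serial titres to refine that date, and keep a group without the extra dose to measure what it adds.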